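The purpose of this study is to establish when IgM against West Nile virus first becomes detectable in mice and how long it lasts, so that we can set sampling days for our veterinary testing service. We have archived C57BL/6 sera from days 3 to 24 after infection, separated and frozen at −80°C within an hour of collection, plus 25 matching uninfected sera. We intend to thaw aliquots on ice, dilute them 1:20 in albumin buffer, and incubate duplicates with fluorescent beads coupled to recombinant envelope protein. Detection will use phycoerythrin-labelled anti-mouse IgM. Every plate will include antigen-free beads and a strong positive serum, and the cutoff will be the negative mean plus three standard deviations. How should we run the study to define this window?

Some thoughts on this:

Bead assays report antibody faithfully only if the detection reagent can reach whatever has bound the antigen. These sera were frozen within an hour and will be thawed on ice, which preserves complement, and a 1:20 dilution may leave enough to act. IgM bound to a densely coated surface activates complement efficiently, and deposited C1, C4 and C3 can obstruct the labelled anti-IgM, although laboratories have reported mixed results on this masking. Mouse complement is weak in lysis assays, but masking requires only deposition. Weak early and late samples could therefore fall below the cutoff, shortening the apparent window at both ends.

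The planned controls would probably miss this. Antigen-free beads and uninfected sera lack the immune complexes that trigger deposition, while a strong positive can lose much of its signal and still pass. Heating destroys the activity of C1 and C2 while largely sparing antibody.

Competition from IgG matters later. Envelope-specific IgG rises during the second week and gains affinity, so it could displace IgM from the limited antigen on each bead and mimic an early decline. Heating would not correct that.

The cutoff is less troubling. Twenty-five matched negatives give a serviceable estimate of background, and three standard deviations should admit few false positives, provided negatives and test sera are treated alike. The archive does limit the conclusion, since IgM still present on day 24 would establish only a minimum duration.

The study should run on sera heated at 56°C for 30 minutes before dilution, including the positive control and all negatives, with the cutoff recalculated accordingly. Complement masking is likely enough to justify this, although its size is uncertain. As one precaution, compare heated and unheated aliquots from early, peak and late days. As a second, retest sera from the second week onward after protein G depletion of IgG, alongside similarly treated negatives, before accepting any decline. The resulting sampling days will apply to service specimens prepared in the same way.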